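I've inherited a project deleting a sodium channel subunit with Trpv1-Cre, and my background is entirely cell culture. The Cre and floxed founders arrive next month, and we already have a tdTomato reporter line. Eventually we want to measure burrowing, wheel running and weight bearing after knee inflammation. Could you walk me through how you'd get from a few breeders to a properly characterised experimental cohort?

I'd aim for Cre-positive flox/flox mice with Cre-negative flox/flox littermates as controls, and allow about nine months. Pregnancy takes three weeks, weaning another three, and mice breed from six to eight weeks, so each generation costs roughly three months. Before they arrive, confirm the strain backgrounds, genotyping protocols and animal approvals.

First cross Cre to floxed mice, then cross the Cre-positive flox/+ offspring to flox/flox. A quarter will be Cre-positive flox/flox. Mate those to Cre-negative flox/flox animals, giving half knockouts and half controls. Keep Cre at one copy, and genotype ear punches for Cre and the wild-type, floxed and deleted alleles, since unexpected germline deletion can spoil your controls. Expect six or so pups per litter, so six to eight breeding females should supply a cohort in a couple of batches.

Meanwhile, cross Cre to tdTomato and examine the dorsal root ganglia (DRG), cord and brain. Trpv1-Cre is active in development, so it hits more neurons than express TRPV1 in adults, including some proprioceptors (position sensors) of the back muscles. If proprioceptors express your subunit, deleting it might affect burrowing or running independently of pain, so look for tdTomato in parvalbumin-positive neurons in thoracic DRG, where those supplying the back are commoner than at lumbar levels. Injecting Fast Blue into the knee shows what fraction of joint afferents you're targeting. The reporter doesn't prove deletion, so confirm that in three or four mice per genotype with a probe against the floxed exon or a validated antibody. Your culture skills will help here, as patching dissociated DRG neurons gives the functional check.

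For behaviour, start at 8 to 12 weeks with both sexes and around 12 per group, refined by a pilot. Check weight, open field activity, rotarod, and heat and mechanical sensitivity first, and include some Cre-only mice to exclude effects of the driver. Habituate to burrows, wheels and the weight-bearing apparatus for a week or two, take two or three baselines, then inject one knee, commonly with 10 µl of complete Freund's adjuvant or saline. Test blind, and measure knee width to separate less pain from less inflammation. Decide beforehand how to handle mice that won't burrow at baseline, as there are usually a few.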